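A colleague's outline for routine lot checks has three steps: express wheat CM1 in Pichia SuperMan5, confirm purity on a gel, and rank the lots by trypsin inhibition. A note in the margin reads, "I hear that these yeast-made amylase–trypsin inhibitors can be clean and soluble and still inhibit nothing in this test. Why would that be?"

Misfolding is the probable reason. CM1, CM3 and 0.19 from this strain inhibit neither commercial trypsin nor α-amylase, and circular dichroism shows very little helix where four α-helices are expected. An unsuitable assay or enzyme source could also produce a negative result. A gel cannot distinguish these explanations.

Add a titration of fresh CM1 alongside native wheat inhibitor, with buffer and mock-purification controls. If only the native material inhibits, examine folding before switching enzymes. Rank lots by trypsin only when fresh CM1 inhibits dose-dependently and deliberately damaged CM1 inhibits less.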